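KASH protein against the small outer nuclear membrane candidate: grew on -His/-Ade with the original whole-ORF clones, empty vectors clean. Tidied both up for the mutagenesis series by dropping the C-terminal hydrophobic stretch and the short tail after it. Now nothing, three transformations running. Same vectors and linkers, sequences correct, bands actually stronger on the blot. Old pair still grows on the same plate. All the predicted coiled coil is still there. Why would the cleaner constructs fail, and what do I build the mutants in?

Most likely you removed what was producing the signal. Tail-anchored proteins can interact selectively in GAL4 two-hybrid with their anchors on, and lose the signal without them. With correct sequences, stronger bands and the old pair still growing, the hydrophobic stretches or tails are the obvious requirement, and the coiled coils apparently aren't sufficient.

The helices or luminal tails may form the binding surface, remembering that your deletion removed the KASH peptide itself. Or the anchors may concentrate and align the coiled coils in one membrane, so needing them doesn't prove that the helices touch. You also need to exclude nonspecific association between the two hydrophobic segments, which empty vectors don't control for.

Build the mutants in the whole-ORF clones, keeping the N-terminal fusions and native stop codons, after one round of controls. Cross full-length and truncated versions in all four combinations, and test each full-length protein against an unrelated tail-anchored partner, such as cytochrome b5, and ideally a close relative. Also make versions lacking only the tail, and versions with the helix swapped for an unrelated one of similar length, blotting them all.

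If unrelated anchors support growth as partners, the original positive is probably stickiness and isn't worth mutagenising. If the native helix is needed, scan it with leucine or alanine substitutions, and if the tail is needed, start there. To test the coiled coils, trim from the N-terminus while keeping the anchor, and repeat the controls, since fragments can gain partners.

If the controls are clean, GAL4 is a reasonable assay for the mutants, but confirm the pair by co-localisation and reciprocal co-IP before making the whole series. Split-ubiquitin is a fallback, particularly if binding proves luminal. Keep tags on the cytoplasmic N-termini, leaving the KASH C-terminus free.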